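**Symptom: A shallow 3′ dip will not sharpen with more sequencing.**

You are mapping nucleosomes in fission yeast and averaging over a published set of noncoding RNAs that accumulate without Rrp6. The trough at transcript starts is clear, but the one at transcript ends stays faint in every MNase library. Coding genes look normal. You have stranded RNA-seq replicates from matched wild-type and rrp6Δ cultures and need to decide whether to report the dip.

**Possible cause:** The set may include transcripts that do not respond to Rrp6 loss. A deep trough at those few loci becomes a faint one when pooled, and extra reads only measure the same mixture more precisely.

**Test:** Put RNA coverage on a scale of ten million mapped reads and take replicate means. Along each locus, evaluate (mutant + 1)/(wild type + 1) base by base. Mark loci with sustained values near two or above as confirmed. Overlay occupancy for confirmed loci, unconfirmed loci and the original set across unscaled 500 bp windows at each end. Include coding and stable noncoding controls, and try neighbouring cutoffs.

**Action:** If the dip follows the unconfirmed loci, omit it from your description of the class. Inspect their read depth, since only adequately covered nonresponders give evidence against membership. If confirmed loci keep the dip, investigate flanking genes and digestion bias.

**Limits:** Support for this cause is limited and comes from budding yeast, so let your own split decide. Inaccurate ends also weaken troughs, so compare yours with independently mapped ends.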